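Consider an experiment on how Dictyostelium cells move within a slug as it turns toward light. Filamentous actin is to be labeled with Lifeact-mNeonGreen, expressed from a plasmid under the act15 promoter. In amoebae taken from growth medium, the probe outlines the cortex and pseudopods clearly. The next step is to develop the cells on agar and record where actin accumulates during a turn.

Before developing the cells, rebuild the probe in the order mNeonGreen, linker, Lifeact, stop codon. When its own C-terminus is free, mNeonGreen works during growth but can lose most of its fluorescence by the slug stage, possibly through degradation. Placing Lifeact after it preserves the signal better. Where a fluorophore must come last or stand alone, choose the yellow protein Achilles, which stays bright in slugs.

The evidence is limited and laboratories differ, so image both orientations in growing cells and whole slugs at identical settings before relying on either.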